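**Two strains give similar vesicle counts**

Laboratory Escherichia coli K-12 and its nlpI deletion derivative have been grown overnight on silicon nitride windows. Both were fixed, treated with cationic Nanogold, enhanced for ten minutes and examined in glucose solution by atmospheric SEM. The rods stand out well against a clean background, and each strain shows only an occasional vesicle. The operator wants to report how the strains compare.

Gold was the only contrast agent here. It reveals rods readily but probably deposits too little metal on vesicles, so unequal producers can look alike. Prepare new dishes and, after enhancement, counterstain the lipid in a fume hood. Use osmium with ferricyanide first, followed by thiocarbohydrazide, a second osmium treatment, overnight uranyl acetate and brief lead citrate, with water washes throughout. Then recount. This remedy has only qualitative backing from another species, so run purified vesicles with and without it, and report similar counts only once that control is clearly visible.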